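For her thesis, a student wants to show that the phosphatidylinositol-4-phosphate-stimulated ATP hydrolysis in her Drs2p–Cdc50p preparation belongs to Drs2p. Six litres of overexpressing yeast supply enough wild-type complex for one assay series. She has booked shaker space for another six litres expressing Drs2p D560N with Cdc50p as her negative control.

1. Will six litres be enough?

It probably will not. D560N removes the phosphorylated aspartate and greatly lowers expression, and hence recovery, of both subunits. The exact shortfall is uncertain and needs a pilot purification.

2. Why would an inactive eluate prove little?

Any contaminating enzyme carried by the complex would be depleted along with it, so either protein could explain the lost activity.

3. What should she grow instead?

She should grow E342Q, which blocks dephosphorylation but keeps Cdc50p and gives a normal yield. Before assaying, she should verify that both bands match the wild type's.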